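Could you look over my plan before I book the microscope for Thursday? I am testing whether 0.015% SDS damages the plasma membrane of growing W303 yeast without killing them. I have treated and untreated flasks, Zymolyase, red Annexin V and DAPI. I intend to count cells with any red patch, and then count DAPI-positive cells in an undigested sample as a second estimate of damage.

Add Calcofluor white after Annexin V, because even untreated yeast can expose phosphatidylserine at bud scars. Disregard patches on chitin rings (scars), but retain those on chitin spots (wounds). Compare the percentage of cells with a non-scar patch between flasks. Evidence for this background is slim, so confirm that untreated patches favor rings.

DAPI alone will probably miss most wounds, which seem to reseal rapidly using calcium. Run 15-minute incubations with and without SDS, each with and without 20 mM EGTA. High uptake only with both supports transient wounding, although EGTA may exaggerate it.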